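An effect that arrives early and then subsides will look small to anyone who measures late. Seedling roots on rapamycin plates may be inhibited for only a day or two, possibly because the drug comes out of solution. Their length after six days blends that slowdown with recovered growth.

Likewise, stem cells given DNA by electrical pulses can briefly release vesicles rich in the resulting messenger RNA. Loading then drops, perhaps as the cells recover, so late medium disappoints. Each system has moved on before it is sampled.

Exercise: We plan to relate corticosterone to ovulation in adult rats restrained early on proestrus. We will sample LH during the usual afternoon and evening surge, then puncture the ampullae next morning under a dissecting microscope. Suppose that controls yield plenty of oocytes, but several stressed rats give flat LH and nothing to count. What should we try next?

Solution: The morning puncture corresponds to the final root length or the late medium, since it reports only what remains. Oocytes pass through the ampulla, so a rat that ovulated early could be scored as blocked, distorting the relationship with corticosterone. Unlike faded drug action, though, departed oocytes can still be found.

Some stressed mice with flat evening LH and empty ampullae have oocytes further down the oviduct, apparently from early ovulation. In rats this is a suspicion, but it needs checking before those findings are called failure.

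Keep both oviducts intact at collection, then open them completely with fine needles in buffered saline. Write down each oocyte's position along with the total. If any lie beyond the ampulla, dissect another cohort sooner. Early ovulation should then show as ampullary oocytes before controls have any.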